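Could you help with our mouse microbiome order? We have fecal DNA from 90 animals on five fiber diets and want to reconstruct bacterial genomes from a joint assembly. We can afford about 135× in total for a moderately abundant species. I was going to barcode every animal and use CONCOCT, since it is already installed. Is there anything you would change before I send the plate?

Contigs from one genome share the same expected split of reads among animals, even when individual counts are tiny. At your 1.5× per mouse, CONCOCT's pseudocounts and logarithms distort that pattern. I would keep all 90 animals and switch to MetaGen's multinomial mixture.

After assembly, record x_ij, the reads on contig i from mouse j, for contigs exceeding 1 kb. The model gives genome k a weight π_k and sample proportions a_kj. It alternates between memberships q_ik ∝ π_k ∏_j a_kj^x_ij and updates π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing each until they settle. Let BIC select the genome count, and take each contig's likeliest assignment. Expect only partial strain separation.

If you must use CONCOCT, send three mice per diet at 9× each, and preserve all fifteen coverage profiles.

The advantage has not been consistent across labs, so first simulate both designs at 135× and compare precision, recall and adjusted Rand index. Screen the eventual bins with single-copy markers too.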